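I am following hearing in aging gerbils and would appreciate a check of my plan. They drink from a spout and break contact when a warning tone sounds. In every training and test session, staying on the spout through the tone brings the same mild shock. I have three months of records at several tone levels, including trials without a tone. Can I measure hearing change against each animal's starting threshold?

Subtracting the starting threshold is standard, and its weakness appears when shock is discontinued after training: suppression fades, which can masquerade as a perceptual change. Your gerbils face the same consequence in every session, so that problem does not apply. Go ahead as planned. At each frequency, plot detection against tone level, correct for false alarms using the no-tone trials, and read off the threshold with one fixed criterion. Report each later threshold minus the starting value in decibels, checking as usual that drinking between tones remains steady.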